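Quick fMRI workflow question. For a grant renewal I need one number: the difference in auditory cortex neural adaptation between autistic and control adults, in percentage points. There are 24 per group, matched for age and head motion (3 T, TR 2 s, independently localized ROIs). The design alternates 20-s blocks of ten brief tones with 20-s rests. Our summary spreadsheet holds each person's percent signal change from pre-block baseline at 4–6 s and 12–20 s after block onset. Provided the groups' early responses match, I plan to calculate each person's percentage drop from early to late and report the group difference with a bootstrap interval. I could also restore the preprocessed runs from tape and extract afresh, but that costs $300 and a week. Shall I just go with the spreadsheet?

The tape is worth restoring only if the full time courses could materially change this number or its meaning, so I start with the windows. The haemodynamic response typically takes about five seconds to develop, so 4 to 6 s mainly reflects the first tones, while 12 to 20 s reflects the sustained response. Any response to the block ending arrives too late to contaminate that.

What would the late window contain if the neurons never adapted at all? Each tone produces a positive BOLD response followed by a slower dip below baseline. The early window comes before those dips have developed, but by 12 to 20 s each new response is riding on the undershoots of several earlier tones. A group with shallower undershoots would hold a higher plateau and appear to adapt less, even with identical early responses.

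I can't tell whether these groups differ in that way, and neither can the spreadsheet. Matching age and motion does not address it, and a bootstrap would simply put an interval around the mixture. The rests do carry useful information, because the undershoot becomes visible once the positive responses fade, about 26 to 30 s after block onset.

I would spend the $300 and the week. Extract that window for each person, checking that the signal has settled before the next baseline. Then estimate the group difference in percentage drop with undershoot amplitude as a covariate, resampling the 24 people within each group for the interval. A difference that survives is more credibly adaptation. If it disappears, the renewal should not claim altered adaptation, although adjustment can also remove a real effect that shares a cause with the undershoot.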